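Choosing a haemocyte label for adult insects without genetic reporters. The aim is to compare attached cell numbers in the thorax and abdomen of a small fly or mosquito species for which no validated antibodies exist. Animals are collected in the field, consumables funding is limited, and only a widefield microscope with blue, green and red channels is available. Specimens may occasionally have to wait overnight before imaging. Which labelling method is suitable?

Use injected CM-DiI with Hoechst 33342. It labels haemocytes in living mosquitoes, needs no antibody, suits your red and blue channels and survives formaldehyde fixation. One vial covers many animals, but selectivity varies between species, so run a pilot, especially for flies.

Inject about 0.2 µl of 75 µM CM-DiI with 0.75 mM Hoechst in PBS, scaling down for smaller insects. Dilute immediately before use because the dye precipitates. Keep animals alive for 20 minutes, then chill them and count the thorax and first abdominal segment through the intact dorsal cuticle. In mosquitoes, cut flight muscle takes up CM-DiI and hides nearby cells, and fixation may not prevent this. Check for the same in flies.

For the remaining abdomen, inject fixative to hold cells in place, open the body and fix for a further 15 to 20 minutes in 4% formaldehyde. Rinse and use an aqueous mountant, avoiding detergents and alcohol. Fixed preparations can wait overnight at 4°C in the dark, but labelling must precede killing. If thoracic counts must wait, keep the animals alive and label next day.

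Count only nucleated, labelled cells, focusing through defined areas. Widefield misses cells that lie deep or under dark cuticle, so compare densities near the surface, imaging both regions intact for that comparison. Include undyed controls, check labelling in perfused haemocytes, and vary the injection site in the pilot to detect regional bias.

If CM-DiI labels poorly, inject fluorescent 1 µm carboxylate beads, which are cheap and stable but reveal only phagocytes and can alter their distribution. For animals already fixed, phalloidin with Hoechst is a fallback, although identification then rests on morphology.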